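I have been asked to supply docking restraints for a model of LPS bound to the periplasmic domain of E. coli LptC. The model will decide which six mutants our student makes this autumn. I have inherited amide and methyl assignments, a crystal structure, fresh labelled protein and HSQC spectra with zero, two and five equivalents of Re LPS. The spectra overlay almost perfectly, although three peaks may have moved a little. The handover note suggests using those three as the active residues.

All six mutants will depend on these restraints, so I first need to know whether the protein ever met much ligand. Re LPS is a rough form and disperses poorly. In fast exchange, a peak moves by Δδmax × [L]/(Kd + [L]), and [L] counts only free, accessible LPS. Five equivalents on paper could have left the site nearly empty, in which case I would be docking against noise.

I will repeat the titration with smooth LPS. I expect the contact to be through lipid A, but the O-antigen helps disperse the material without having to touch the protein. Adding detergent to rough LPS is not a dependable rescue.

I need a preparation free of protein, nucleic acid and capsular polysaccharide. Both partners will go into detergent-free 50 mM phosphate, pH 8, with 150 mM NaCl, at 25 °C. If the domain behaves as a dimer, I will consider deuteration and TROSY.

After recording a reference, I will add 0.1 mg/mL and divide each peak's intensity by its starting value, repeating that check before every addition. Some proteins lose whole domains from the spectrum at 0.2–0.5 mg/mL, probably by binding micelles, and that would give me no site restraints. If intensities hold, I will continue to 0.8 mg/mL, or towards 2 mg/mL for weak shifts. I expect no plateau and will not fit a Kd.

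Next I will calculate √(ΔδH² + (0.14ΔδN)²), flag values above twice the standard deviation and list vanished peaks separately. I will use only amides and methyls that cluster on the structure, including across subunits.

If we can get carbon-13-labelled LPS, I will add unlabelled protein to it. A new upfield acyl methyl signal with unchanged O-antigen signals would justify docking without the O-antigen.

This approach rests on one transport system and one laboratory-purified serotype, so those checks matter. The mutants should sample the whole patch, because shifts will not fix the pose.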